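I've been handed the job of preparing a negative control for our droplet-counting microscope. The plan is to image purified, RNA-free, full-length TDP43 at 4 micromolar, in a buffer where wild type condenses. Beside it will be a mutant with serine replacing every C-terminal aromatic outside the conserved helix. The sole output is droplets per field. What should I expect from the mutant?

A little RNA can encourage condensation, but these preparations have none, so that worry can go.

What catches my eye is the breadth of the mutation, since changes aimed at one activity often spoil another. A yeast replication mutant meant to stop only ATP hydrolysis also weakens DNA binding, which exaggerates the need for hydrolysis. This TDP43 mutant likewise loses two tryptophans that support exon skipping, so in a splicing test it would exaggerate the need for droplets.

That error requires a downstream function to be measured and attributed to condensation. I am only counting droplets. The protein may well be a poor splicing factor, but that cannot change whether it makes a good blank.

I expect droplets with wild type and few or none with the mutant. I'll use it as planned, with identical buffer, incubation time and imaging settings.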